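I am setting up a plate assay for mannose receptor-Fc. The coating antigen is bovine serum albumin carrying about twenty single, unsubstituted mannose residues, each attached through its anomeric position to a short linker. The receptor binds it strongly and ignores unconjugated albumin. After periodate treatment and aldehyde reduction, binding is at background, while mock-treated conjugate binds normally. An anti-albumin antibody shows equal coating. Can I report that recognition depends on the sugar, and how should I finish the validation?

Yes, the usual reading is right here. Periodate makes a misleading negative control when a protein carries complex glycans with resistant inner residues, such as 3-substituted galactose. Those survive oxidation and may become easier to reach, so one lectin can gain binding while another loses it.

Your conjugate carries only single, unsubstituted mannoses. Each has the vicinal diols that periodate cleaves, including the hydroxyls the receptor uses for binding, and there is no further sugar underneath to uncover. The mock treatment shows that handling did not cause the loss, and the antibody shows that the protein is still on the plate.

Go ahead with the oxidized conjugate as your negative control. Run a receptor dilution series on native, mock-treated and oxidized conjugate in calcium-containing buffer, with unconjugated albumin alongside. Use replicate wells, subtract the reagent blank and plot the curves together. Choose a receptor concentration below saturation for routine work, and report that binding requires intact mannose.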